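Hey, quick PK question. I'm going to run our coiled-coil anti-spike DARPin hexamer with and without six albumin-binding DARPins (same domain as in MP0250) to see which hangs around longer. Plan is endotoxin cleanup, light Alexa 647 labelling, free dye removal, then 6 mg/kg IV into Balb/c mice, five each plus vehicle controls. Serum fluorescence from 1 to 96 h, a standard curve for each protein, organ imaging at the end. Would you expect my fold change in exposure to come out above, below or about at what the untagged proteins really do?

The first thing I'd look at is that the albumin binder was developed for human use and you're putting it into mice. If it only recognised human albumin, you'd lose the extension and underestimate its value. But the MP0250 domain also binds mouse albumin, and mouse serum contains roughly 400–500 µM of it. Even a micromolar affinity would keep the domains almost fully occupied, and you have six per molecule. Balb/c mice are a suitable test, with the construct benefiting from normal FcRn recycling of their own albumin.

So I'd expect your fold change to come out about at what the unlabelled proteins really do in mice. Light Alexa 647 labelling adds only a kilodalton or so per dye to a large assembly, and both proteins get the same treatment. Removing free dye avoids a spurious fast elimination phase, while separate standard curves take care of differences in brightness. The vehicle animals give you the serum and tissue background.

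The albumin-binding version should hang around longer and have the higher exposure. I wouldn't expect the enormous gain you can get with a single small DARPin, because your parent hexamer should already be too large for rapid kidney filtration. Mouse albumin itself has a half-life of roughly one to two days, which is a reasonable guide to the most you could hope for, and sampling to 96 hours covers that reasonably well.

Convert fluorescence to concentration with each protein's own curve, then report the ratio of AUCs from 1 to 96 hours with a confidence interval, alongside the terminal half-lives. The two constructs have different masses, so 6 mg/kg gives different molar doses. Keeping concentrations in µg/mL, or expressing them as a percentage of injected dose per mL, makes the exposures directly comparable.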